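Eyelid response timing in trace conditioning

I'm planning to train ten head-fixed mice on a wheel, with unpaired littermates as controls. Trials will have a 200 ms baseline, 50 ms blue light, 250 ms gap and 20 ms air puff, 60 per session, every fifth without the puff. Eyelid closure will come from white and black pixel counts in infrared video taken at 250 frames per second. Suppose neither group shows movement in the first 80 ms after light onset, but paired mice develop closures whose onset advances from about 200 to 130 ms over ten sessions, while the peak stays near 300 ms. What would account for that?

Let's put everything on one clock. The light runs from 0 to 50 ms and the gap ends at 300 ms, when the puff arrives. Our closures therefore begin 100 to 170 ms before the puff and peak about when it is due. If calling that learning were a mistake, what could have slipped past the unpaired controls?

One candidate is a light-evoked startle too brief for the camera. At 250 frames per second we get a frame every 4 ms, or twenty frames in the first 80 ms. An eyelid twitch takes tens of milliseconds to close and reopen, so it would have to be implausibly fast to hide between frames. A sensitised reflex would also be expected in the unpaired mice, and would have no reason to peak at the puff time.

Another is that the puff itself pins the peak near 300 ms. Reflex closure does contaminate the trace just after that point on paired trials, but it cannot produce movement at 130 ms. We also have twelve puff-free trials per session, which show the peak without that contamination.

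Finally, pixel counts can respond to running or a general squint, which paired mice might develop to a threatening cue. That could contribute some signal, but to explain the result it would have to repeatedly crest at the expected puff time, whereas such movements tend to be broad and variable. Light leaking into the camera would appear in the first 50 ms, where we see nothing.

We are looking at a learned, adaptively timed conditioned eyelid response. As training strengthens the response, the lid starts moving earlier and crosses our detection threshold sooner, while cerebellar timing, supported by forebrain activity bridging the gap, keeps maximum closure near the unchanged 300 ms interval.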